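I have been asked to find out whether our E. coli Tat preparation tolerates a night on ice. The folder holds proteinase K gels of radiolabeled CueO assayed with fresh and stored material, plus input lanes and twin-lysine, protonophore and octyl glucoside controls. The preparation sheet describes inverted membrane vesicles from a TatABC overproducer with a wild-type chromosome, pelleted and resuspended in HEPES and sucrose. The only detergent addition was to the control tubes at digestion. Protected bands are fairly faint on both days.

Seeing octyl glucoside beside faint Tat bands makes me check where it was used. When membranes are solubilized and their proteins put into new bilayers, the product runs short of the glycolipid MPIase, and transport all but vanishes until it is restored. Here the detergent only opened control vesicles after transport was over. The working membranes stayed intact, and nobody altered cdsA regulation, so their native MPIase is still there. I have no reason to fuse anything in. Faint bands are normal for this assay.

That leaves me with routine densitometry. I will subtract local background, add the protected precursor and mature CueO signals, and divide by that day's input after adjusting for loading. Before trusting those fractions, I will confirm that all three negative controls sit near the baseline.

Then I will divide the stored fraction by the fresh fraction to get the activity retained. If the folder covers only one preparation, I will ask for independent repeats before telling everyone that overnight storage is acceptable.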